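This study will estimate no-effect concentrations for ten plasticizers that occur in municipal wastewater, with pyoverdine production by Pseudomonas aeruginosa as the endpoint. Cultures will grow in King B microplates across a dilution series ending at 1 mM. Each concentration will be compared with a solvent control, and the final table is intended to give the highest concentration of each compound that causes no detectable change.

A flat plate curve will not by itself yield a no-effect concentration. In one or more P. aeruginosa strains, King B microplates miss plasticizers that, at 1 mM, lower pyoverdine by approximately 20–80% in M9 succinate flasks.

All plate negatives will therefore be regrown in triplicate at 1 mM in M9 succinate, using shaken 50 mL Erlenmeyer flasks holding 5 mL. The response will be supernatant A405 divided by culture A580, expressed relative to matched solvent controls with a confidence interval. TXIB at 1 mM will serve as the flask-active reference. Cell-free compound blanks and the separate absorbances will be reviewed for droplet interference, and clumped cultures will be flagged as unreliable.

Compounds that remain negative will be reported as having no detectable effect at 1 mM in that medium and vessel. Those awaiting retesting will be listed as plate-negative only.

A reduction at 1 mM leaves lower doses unresolved. Any compound that responds in flasks will therefore receive a full flask dilution series, from which its no-effect concentration will be estimated.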